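In laboratory-reared, membrane-fed *Ixodes ricinus* ticks, DNA from the larval host shows up in some adults, sometimes when the nymphal host goes undetected. These ticks feed as larvae and again as nymphs, so assigning every host detected in a questing (host-seeking) adult to its latest meal can misidentify nymphal hosts. Results differ between labs, so check this in your own system.

The likely explanation is carryover, meaning DNA that survives both molts, although contamination or nonspecific signal could account for some detections. Larval signal appears with both quantitative PCR and reverse line blotting, and with both sheep and chicken blood. It seems scarcer at eight months after molting than at two, but still occurs. Most meals in these laboratory ticks go undetected, so finding only one host does not identify the stage.

Wild adults also yield mixed-host signals, but how often these reflect larval meals isn't established. Check in wild ticks, other three-host species and other assays, and do not use laboratory rates as correction factors. The usual stage assignment remains right for questing nymphs, which have fed only as larvae.

The cheapest screen is to look for repeatable two-host signals in existing adult extracts, alongside questing nymphs and extraction blanks. An excess in adults suggests carryover, so do not automatically discard mixtures as contamination. Finding no excess does not exclude carryover. If repeat runs disagree, first try assaying each extract in triplicate, with negative controls. This may recover missed meals, but adds chances for false positives.

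After either screening result, test adults fed different known blood at each stage, including recently molted ones. Use adults never given the larval blood type as controls.

- If the larval host appears above control levels, stop assigning stages from adult detections.
- If controls show it as often, fix contamination or assay specificity and retest.
- If no adult shows it while many show the nymphal host, nymphal assignment is reasonable for the assay, hosts and tick ages tested.
- If few meals are detected, treat the check as inconclusive.

Where carryover is present or remains possible, the first thing to try is estimating larval hosts from questing nymphs, and nymphal hosts from independent evidence, such as nymphs collected from animals. Unless your check supports nymphal assignment, report each host found in a questing adult as "larval or nymphal meal, stage unresolved."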